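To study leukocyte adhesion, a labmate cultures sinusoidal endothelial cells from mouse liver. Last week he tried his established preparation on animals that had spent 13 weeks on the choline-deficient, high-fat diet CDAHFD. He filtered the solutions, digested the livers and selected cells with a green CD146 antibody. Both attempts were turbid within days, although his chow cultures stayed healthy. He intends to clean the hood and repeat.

Cleaning is unlikely to help, since the probable source is gut bacteria within the diseased liver. He should add 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin to all buffers from digestion onward, controls included, and use antibiotic-containing medium. These amounts come from stellate cell work, so he must check endothelial viability and monitor diet, chow and buffer-only wells daily. He should also change fluorophore. Despite their fibrosis, these livers contain delicate, droplet-laden cells, apparently stellate, whose own green glow could enter his gate.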